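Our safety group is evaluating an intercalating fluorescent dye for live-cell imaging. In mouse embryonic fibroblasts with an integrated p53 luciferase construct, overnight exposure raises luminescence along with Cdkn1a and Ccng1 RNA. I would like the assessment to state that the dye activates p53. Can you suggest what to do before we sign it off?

First rerun both measurements in your fibroblasts beside matched Trp53-null cells. Intercalators that unsettle nucleosomes, even doxorubicin, can light up integrated reporters without p53, and at least one also raises its target RNAs, so your assays could mislead together. Add etoposide to break DNA without dislodging histones, and expect reporter induction only with p53 present. If the dye's effect disappears in null cells, keep your statement. If it remains, describe a p53-independent component. The evidence comes from a few human lines and varies between labs, so check rather than assume for mouse cells.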